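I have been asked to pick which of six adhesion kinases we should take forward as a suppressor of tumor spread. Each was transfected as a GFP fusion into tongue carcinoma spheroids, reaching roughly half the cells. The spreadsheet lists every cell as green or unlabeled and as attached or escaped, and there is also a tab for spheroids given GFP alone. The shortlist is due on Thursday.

My ranking depends on the baseline. Unlabeled cells touch the green ones and share their medium. If a kinase drives those neighbors out, comparing green with unlabeled would make me nominate a promoter of escape as a suppressor. So I need the GFP-alone tab. For each kinase, I will subtract that control's escaped fraction three times: all cells from all cells, green from green, and unlabeled from unlabeled. I will rank on the whole-population difference, shortlist only kinases that lower it, and use the other two differences to see which cells respond.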